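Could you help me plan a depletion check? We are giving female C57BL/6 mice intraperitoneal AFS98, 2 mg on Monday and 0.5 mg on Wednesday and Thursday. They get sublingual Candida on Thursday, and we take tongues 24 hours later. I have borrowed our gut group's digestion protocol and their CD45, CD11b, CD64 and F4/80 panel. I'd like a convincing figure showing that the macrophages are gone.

Build the figure around Langerin⁺ dendritic cells, because those are what this schedule largely eliminates from the tongue. Expect the Langerin⁻ CD11c⁺MHCII⁺ population, mostly macrophages and monocyte-derived cells, to persist. By gut standards, a successful treatment could look like a failure.

1. Set up four groups: AFS98 and isotype, each with and without infection. Infection itself lowers Langerin⁺ numbers and raises Langerin⁻ numbers, so your main comparison is between the infected groups. The uninfected pair measures resident depletion directly.
2. Trim off the muscle and mince the remaining tissue. Digest for 45 minutes at 37°C in 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I. Routine digests can leave intraepithelial cells behind.
3. Strain the suspension and skip the density gradient. Stain with your panel plus a viability dye, CD11c, MHCII, Langerin, Ly6C and CCR2, and add counting beads. For live sorting, EpCAM can stand in for Langerin.
4. Select live CD45⁺CD11c⁺MHCII⁺ cells, then plot Langerin against CD11b to obtain four subsets.
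5. Set aside the gut lineage definitions. Tongue Langerin⁺ cells are CD64-high despite expressing the dendritic cell factor Zbtb46, which both Langerin⁻ subsets lack. Label the CD11b-low Langerin⁻ subset by phenotype, since it is F4/80-high but Batf3-dependent and its lineage is unresolved.
6. Tally Ly6C⁺CCR2⁺ monocytes separately. They still arrive during blockade and enter the CD11b-high Langerin⁻ gate, where they could hide missing residents.
7. Plot absolute numbers per tongue, and take Langerin⁺ cell loss as your sign of success. Ideally, confirm it in stained epithelial sheets.

These expectations rest on little evidence, from a single schedule and harvest time, so measure again if you change either. In your legend, avoid equating a nonsignificant difference with no loss, and state that macrophages outside the CD11c⁺MHCII⁺ gate were not assessed.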